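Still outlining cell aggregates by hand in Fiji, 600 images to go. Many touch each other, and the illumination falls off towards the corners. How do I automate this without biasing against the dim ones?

Correct the illumination before thresholding. Divide each image by an averaged blank field taken with the same optics, using 32-bit output, or estimate the shading from your images with the BaSiC plugin.

Then apply a Gaussian blur of about 2 pixels, threshold, fill holes and separate touching aggregates with MorphoLibJ's Distance Transform Watershed. Try Triangle or Li thresholding, since Otsu can drop dim objects. Finish with Analyze Particles, setting a minimum size and excluding edge objects. If splitting remains poor, try Cellpose.

Tune on ten hand-outlined images and validate on another ten, comparing counts and areas for dim versus bright aggregates and corners versus centre. Then record a macro and run it through Process > Batch > Macro with fixed settings, saving outline overlays so you can skim for failures.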